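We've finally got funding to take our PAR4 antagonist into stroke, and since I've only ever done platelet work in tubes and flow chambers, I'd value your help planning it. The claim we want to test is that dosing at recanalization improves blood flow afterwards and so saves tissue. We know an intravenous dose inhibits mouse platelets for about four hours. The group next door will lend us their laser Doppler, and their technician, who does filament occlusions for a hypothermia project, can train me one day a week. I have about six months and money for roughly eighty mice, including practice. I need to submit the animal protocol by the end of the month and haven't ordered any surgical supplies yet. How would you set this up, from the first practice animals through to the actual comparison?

I'd use the filament model, since it gives timed recanalization and you have a teacher. However, flow can recover almost fully after bare nylon, hiding any benefit. Collagen coating activates platelets and can leave a treatable deficit, though it needs piloting.

1. Order 6-0 nylon, aggregometry collagen, instruments and feedback heating now, and arrange a microscope and isoflurane. Include coating, analgesia, supportive feeding and humane endpoints in the protocol.
2. Spend two months and twenty mice practising, cadavers first, aiming for Doppler drops above 80% at 37°C.
3. Dip heat-blunted filaments repeatedly in 1 mg/ml collagen and air-dry (about 5 µg each, by batch weighing). Pilot coated against bare in twelve mice at 60 minutes, confirming that poor reflow and platelet deposits exist. If absent, check the collagen, then try longer occlusion.
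4. Randomize forty to blinded intravenous drug or vehicle at withdrawal, keeping eight spare. This detects only large effects, so check power against your pilot.
5. Record flow for an hour, then measure infarct and haemorrhage at 24 hours, with predefined exclusions (never poor reflow alone).

Doppler samples one spot, so add a terminal fluorescent lectin injection to assess capillary perfusion.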